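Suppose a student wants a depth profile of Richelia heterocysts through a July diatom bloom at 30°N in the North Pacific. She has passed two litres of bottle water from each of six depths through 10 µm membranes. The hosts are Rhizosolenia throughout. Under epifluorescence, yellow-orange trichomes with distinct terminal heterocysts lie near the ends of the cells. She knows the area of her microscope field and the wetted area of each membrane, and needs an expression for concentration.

Most people would first count the orange symbionts on the membrane and divide by the volume examined. Here that is correct, as following the cells from bottle to eyepiece shows.

1. Let the water contain C heterocysts per litre. Filtering V litres retains the hosts and deposits about C × V of their heterocysts.

2. These spread across a wetted area A. Reading n randomly placed fields, each of area a, covers a fraction f = n × a / A. For a whole membrane, f = 1.

3. If each heterocyst has a probability d of being recognised, the expected count is N = C × V × f × d.

4. Decide whether d is close to one, since this matters most. It can approach zero in Hemiaulus hauckii blooms in the same region and season, because Richelia there may fluoresce red like the chloroplasts and be obscured by the filter. That case calls for scoring gently crushed live cells on glass and multiplying heterocysts per host by hosts per litre. This student's hosts, however, are Rhizosolenia, whose symbionts remain orange on filters, and she sees their heterocysts clearly. She can take d as approximately one, as usual.

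5. Rearranging gives C = N / (V × f). With her two-litre samples, reading the whole membrane gives C = N / 2, and reading a quarter gives C = N / 0.5.

6. Estimate uncertainty from variation among fields, or among replicate filters if available. Heterocysts sharing a host arrive together, so treating each as independent would overstate the precision. Where hosts are sparse, read the whole membrane.

7. Repeat the calculation for each bottle and plot C against depth.

The membranes she already has supply the entire profile.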